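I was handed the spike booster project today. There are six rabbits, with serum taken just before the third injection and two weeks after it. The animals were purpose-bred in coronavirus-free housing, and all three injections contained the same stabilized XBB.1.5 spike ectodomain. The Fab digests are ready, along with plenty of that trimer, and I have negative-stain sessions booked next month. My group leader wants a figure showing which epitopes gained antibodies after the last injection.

The standard approach is to image Fabs on the vaccine antigen alone, and its weakness is that it can overlook recalled antibodies. Memory cells primed by an older variant can respond through avidity even when their individual Fabs bind the new variant too weakly to survive a sizing column. If these were people first exposed in 2020, I would also map both bleeds separately on ancestral spike.

But what primed these rabbits? They had no coronavirus exposure, and every injection was XBB.1.5. The memory recalled by the third dose was raised against the very protein I will image. There is no older variant in their history to add, so the standard approach is right.

I will mix about 500 µg of each digest with 10 µg of trimer, leave it 16–20 hours at room temperature, run size exclusion, and stain straight away at about 20 µg/mL on a consistent schedule. After classifying 100,000–400,000 particles per sample, I will mark sites that appeared or gained occupancy. The legend will explain that occupancy is not a titer.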